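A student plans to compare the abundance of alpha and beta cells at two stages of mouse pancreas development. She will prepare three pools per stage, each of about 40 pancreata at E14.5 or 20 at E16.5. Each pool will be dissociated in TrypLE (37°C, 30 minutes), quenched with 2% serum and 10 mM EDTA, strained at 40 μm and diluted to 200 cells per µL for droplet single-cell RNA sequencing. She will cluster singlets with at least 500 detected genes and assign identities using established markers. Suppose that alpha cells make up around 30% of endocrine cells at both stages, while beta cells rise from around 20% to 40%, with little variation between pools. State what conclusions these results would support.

The beta-to-alpha ratio doubles, from about 0.7 to 1.3, consistently across independent pools. The two types might be recovered unequally, but both stages undergo the same procedure, so a constant bias would leave that doubling intact. Changing which type leads would require a recovery difference of roughly 1.3- to 1.5-fold, and nothing here points to that for these similarly sized embryonic cells. The data are proportions, so a steady alpha share does not mean steady alpha numbers.

The results support a doubling of the beta share of endocrine cells between E14.5 and E16.5 while the alpha share holds steady, with beta cells overtaking alpha cells in the sampled population.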